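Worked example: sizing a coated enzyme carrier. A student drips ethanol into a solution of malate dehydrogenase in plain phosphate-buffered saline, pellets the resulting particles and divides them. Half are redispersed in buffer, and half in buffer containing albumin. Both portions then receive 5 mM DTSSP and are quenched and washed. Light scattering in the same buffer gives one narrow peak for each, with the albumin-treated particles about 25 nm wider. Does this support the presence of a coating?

Before attributing a size difference to a coating, ask whether the cores could have formed differently. DTSSP present while ethanol is assembling a small oligomeric protein can produce larger particles as its dose rises, probably by making temporary contacts permanent. Batches given different doses at that stage may differ in diameter with no coating at all.

Here, both portions came from one pellet formed in plain buffer and ethanol. They met DTSSP only after redispersion, so it cannot have influenced their assembly. The ordinary reading applies, and the increase is consistent with an albumin coating.

Estimate the apparent shell thickness in the usual way:

Thickness = (coated diameter − uncoated diameter) / 2.

This gives roughly 12 nm. It is a hydrodynamic estimate, which includes associated water and can be inflated by a few clumps. Repeat the paired preparation to establish that the difference exceeds batch variation, and inspect both samples by electron microscopy. Finally, run the washed particles on a reducing gel, where retained albumin should appear alongside the enzyme subunit.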